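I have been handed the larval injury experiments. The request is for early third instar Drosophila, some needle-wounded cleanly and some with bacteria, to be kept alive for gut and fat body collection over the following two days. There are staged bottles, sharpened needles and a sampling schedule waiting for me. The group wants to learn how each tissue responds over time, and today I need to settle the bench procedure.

My instinct is to reach for a drop of PBS, but I would be opening a pressurized animal. In buffer, gut and fat body regularly push through the hole, and those are my samples. I should not expect practice or a sharper point to solve that. The medium needs to change, so I will wound under mineral oil.

I need 50 µL on roughly eight layers of parafilm. How do bacteria get in? I can dip rinsed larvae first, and they will carry their coating into the pool. I will make one lateral puncture in abdominal segment 7 or 8, leave them in the oil on ice for ten minutes, and then put them on food. My sterile and unwounded groups get clean oil and identical chilling.

I have only qualitative experience to lean on, and the reason oil helps is untested. I will therefore begin with a small batch, count and remove any with organs showing, and check survival tomorrow. When collecting wounded larvae, I will require a melanized clot.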